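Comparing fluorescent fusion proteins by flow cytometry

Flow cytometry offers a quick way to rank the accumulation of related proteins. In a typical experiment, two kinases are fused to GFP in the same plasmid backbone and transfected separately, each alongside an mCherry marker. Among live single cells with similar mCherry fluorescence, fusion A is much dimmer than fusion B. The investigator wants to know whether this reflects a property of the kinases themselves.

Answering that question requires a second backbone. A vector's influence depends on the coding sequence it carries, so it need not divide out when two fusions are compared. Collecting more events only measures the same construct-dependent gap more precisely, and mCherry controls only for delivery.

Before investigating mechanism, reclone both fusions into a vector with a different 5′ untranslated region, leaving the GFP tag and Kozak sequence intact. Measure all four constructs in one session, using at least two plasmid preparations apiece. Keep the mCherry gate and detector settings fixed, with signals in the linear range. Subtract the median green fluorescence of marker-only cells from each sample's median, then calculate R = corrected A / corrected B for each backbone.

A reproducible change in R shows that the comparison depends on the vector. When R approaches one, neither kinase should be described as inherently poorly expressed. A gap that survives makes an intrinsic cause more credible, without proving it. Little is known about how many protein pairs are affected, so each needs its own check.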